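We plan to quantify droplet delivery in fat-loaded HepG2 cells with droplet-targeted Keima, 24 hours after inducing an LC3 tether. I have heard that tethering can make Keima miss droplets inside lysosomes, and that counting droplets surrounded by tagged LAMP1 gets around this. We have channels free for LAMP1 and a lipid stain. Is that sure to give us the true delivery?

No, although it is the first remedy to try. Tethering in these cells lowers lysosomal acidity signals, so Keima more likely than not undercounts. It also expels triglyceride by lysosomal exocytosis. Enclosure counting cannot see that lost cargo, and it depends on judging the LAMP1 rings accurately.

In live cells, find what fraction of fully enclosed droplets pass your Keima cutoff, both with the tether and with a version unable to bind LC3. Assay triglyceride in cells and medium too. If many enclosed droplets fail, try the enclosure count and report export beside it.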